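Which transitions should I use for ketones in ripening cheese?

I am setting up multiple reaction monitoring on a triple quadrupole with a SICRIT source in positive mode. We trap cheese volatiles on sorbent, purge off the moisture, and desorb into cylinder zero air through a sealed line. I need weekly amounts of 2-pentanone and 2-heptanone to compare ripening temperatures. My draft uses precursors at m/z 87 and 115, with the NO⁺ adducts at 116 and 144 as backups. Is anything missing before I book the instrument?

Best answer: Add water to the carrier first, or your precursors may barely exist. At a few ppm of water, this source can still work mainly by proton transfer, but from an ion at m/z 29, probably N₂H⁺. The energy released is the analyte's proton affinity minus that of the donor's neutral form. Ketones at 810–840 kJ/mol against N₂ at 494 give roughly 320–350 kJ/mol, enough to fragment them almost completely before the first quadrupole. H₃O⁺ releases only 120–150.

Your backups are unlikely to help, because NO⁺ can be present without adducts dominating. Nor can you simply monitor m/z 45, since both ketones produce it.

1. Scan a blank from m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry, while water clusters at 37 and 55 indicate humid chemistry.
2. Bubble about three quarters of the inlet flow through pure water, joining it downstream of the trap. Wait at least eight minutes. Confirm that standards give mainly MH⁺ and its hydrate, then optimise transitions and calibrate at that constant humidity.
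3. To see what dry operation does, remove the water, leave the source settings alone and let the reagent ions settle. Total signal may drop more than tenfold. Store these spectra separately, as they can help distinguish isomers.
4. Compare them with collision-induced dissociation of MH⁺ made in humid gas, starting near 20 V in argon. Matching major fragments and little radical-cation signal at 58 support dissociative protonation.
5. To check the reagent, react 29 with CO₂ at zero collision energy. CO₂ accepts a proton from N₂H⁺ but not HCO⁺, so a product at 45 supports N₂H⁺ without excluding some HCO⁺.

The mechanism is inferred from limited evidence, so verify it with your standards and voltages. Collect the whole ripening series with humidified gas.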